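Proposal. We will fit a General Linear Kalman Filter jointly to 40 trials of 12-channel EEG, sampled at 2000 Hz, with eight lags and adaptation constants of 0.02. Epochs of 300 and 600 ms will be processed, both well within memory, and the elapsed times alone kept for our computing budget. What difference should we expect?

Review. A model with this many rapidly changing coefficients is liable to treat noise as signal. In a joint fit at 2000 Hz with these constants, that can create false connections and hide the real driver, however good the fit looks.

For that to mislead anyone, though, the coefficients have to be interpreted, and you are keeping only the elapsed times. The filter performs the same matrix operations at every sample, whether its estimates are right or wrong. With channels, lags and trials fixed, twice as many samples should take about twice as long, apart from start-up overhead. Run the joint fits as proposed.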